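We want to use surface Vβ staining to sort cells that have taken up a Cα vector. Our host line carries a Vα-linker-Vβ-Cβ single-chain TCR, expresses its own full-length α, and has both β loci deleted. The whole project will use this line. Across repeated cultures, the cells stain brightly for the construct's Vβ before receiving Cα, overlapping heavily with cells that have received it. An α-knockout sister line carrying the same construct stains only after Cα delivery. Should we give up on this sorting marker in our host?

Yes, drop Vβ as the sorting marker in this host, and take the staining at face value. The sister line indicates that the resident α is carrying your construct to the surface.

Rescue by a lone α misleads when it is used to predict behavior in ordinary T cells. There, full-length β chains capture α and the supplied Cα competes for the construct, so a test lacking both overstates mispairing. Your host has no β, however, and it is the cell you will actually use. The cells you need to exclude also have no separate Cα. You have therefore measured the background under exactly the conditions of your sort, and adding a competing β would describe cells you will never use.

Proceed as you would with any marker that stains the negative population. Put an independent reporter, such as a fluorescent protein, on the Cα vector, and set the gate using cells that have not received it. Reanalyze a sample after sorting to check purity. This result alone gives no reason to reject the receptor for other uses.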